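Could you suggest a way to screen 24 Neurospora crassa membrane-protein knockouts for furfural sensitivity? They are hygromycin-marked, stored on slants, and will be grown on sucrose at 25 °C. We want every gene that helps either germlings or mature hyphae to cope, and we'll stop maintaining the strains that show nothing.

You'll be making an irreversible decision from a negative result. That is safe only if the measurement could have revealed each kind of defect you care about.

Microplates alone wouldn't meet that standard, and could cost you real hits. A Neurospora knockout can be distinctly furfural-sensitive on agar while matching wild type in optical density. The cause is unknown, and the thin evidence doesn't show that agar catches everything either.

So put every strain through both. Calibrate each with wild type at 0, 15, 30 and 60 mM, keeping a moderate and a strong dose. Read wells for 20 hours, scoring lag apart from endpoint inhibition. Follow three independent colonies per condition for several days, fitting extension only after growth begins. Compare each strain's treated-to-untreated performance with wild type's, and count germination in the hits at four and six hours. Retire only strains that show no sensitivity in either format.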